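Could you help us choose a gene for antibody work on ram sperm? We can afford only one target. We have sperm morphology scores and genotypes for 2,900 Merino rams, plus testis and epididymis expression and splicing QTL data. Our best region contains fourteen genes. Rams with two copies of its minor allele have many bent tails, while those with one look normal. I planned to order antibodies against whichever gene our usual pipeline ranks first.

Your heterozygous rams look normal, which suggests a recessive locus. A pipeline using additive GWAS statistics dilutes that signal and could leave the right target off your list.

Before ordering, rebuild the ranking from recessive statistics. Your dosage-based prediction models remain usable, because one haplotype can shift splicing with every copy while bending tails only in homozygotes.

Run a genomic mixed model under 0/1/2, 1/0/0 and 0/0/1 codings, requiring minor allele and tested homozygote frequencies above 0.5%. Take the recessive coding with the smaller P at each variant, flipping 1/0/0 effects to refer to the alternate allele. If this strengthens the peak, feed the whole unthresholded set into S-PrediXcan and coloc.abf for expression and splicing in both tissues.

Shortlist genes that pass Bonferroni correction and have PP.H4 above 0.8. Failure in one tissue does not exclude a gene. Then confirm that conditioning on the best colocalized variant removes the peak.

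This approximation has had little validation, so inspect regions away from peaks for inflation. If several genes survive, treat the locus as unresolved before spending your budget.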